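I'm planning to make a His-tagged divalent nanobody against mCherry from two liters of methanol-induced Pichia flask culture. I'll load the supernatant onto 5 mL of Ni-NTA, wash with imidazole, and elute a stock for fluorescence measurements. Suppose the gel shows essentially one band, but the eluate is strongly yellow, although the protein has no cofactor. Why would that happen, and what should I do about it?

A yellow pigment can accompany nanobodies from methanol-induced Pichia right through Ni-NTA purification. It withstands the imidazole wash and absorbs broadly around 400 nm. A single band is no contradiction, since SDS-PAGE assesses protein contaminants. The pigment is probably bound to the nanobody, though it might be carried in separate material that purifies alongside it. In either case, the detergent lauryldimethylamine N-oxide (LDAO) removes it.

Prepare all solutions in 20 mM Tris, 150 mM NaCl, pH 8.0, and treat your loaded 5 mL bed as follows.

1. Wash with 100 mL, or 20 column volumes, containing 20 mM imidazole.
2. Wash with 100 mL containing 1% LDAO. This is what takes the color away.
3. Rinse with 150 mL, or 30 column volumes, of buffer alone.
4. Elute with 300 mM imidazole, and record a spectrum with elution buffer as the blank.

Expect a colorless eluate with no detectable absorbance at 350–500 nm, at no noticeable cost in protein. Use a gel to judge recovery, because a yellow sample may read too high at 280 nm.

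Don't spend material on the obvious substitutes. In hands-on use, neither 1 M NaCl nor anion exchange clears the color, 1% Triton X-100 has no effect, and 1% Empigen gives only modest improvement.

The procedure is established for divalent fusions from flasks, but the evidence that antigen binding survives comes from one such fusion. If yours might be sensitive to detergent, wash half the resin with buffer in place of LDAO, rinse and elute both halves alike, and compare mCherry binding at matched concentrations. A loss of binding would call for a different separation. The amount of LDAO left after rinsing has not been determined, so measure it if detergent would disturb your fluorescence assay.

Order LDAO before you induce, and include the wash in this preparation.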